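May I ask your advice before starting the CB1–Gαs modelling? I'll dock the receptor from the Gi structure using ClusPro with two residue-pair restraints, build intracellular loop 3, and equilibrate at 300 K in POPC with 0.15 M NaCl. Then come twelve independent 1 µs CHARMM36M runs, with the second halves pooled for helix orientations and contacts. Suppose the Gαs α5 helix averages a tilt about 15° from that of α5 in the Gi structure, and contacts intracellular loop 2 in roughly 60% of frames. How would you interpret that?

A pooled average describes a complex only if the runs sample broadly the same arrangement. Trajectories from a docked model could diverge, so that 60% contact meant seven runs always touching and five never touching, while 15° averaged unrelated poses. That would require α5 to settle into distinct orientations or withdraw from the receptor. Once inserted, however, its C-terminal end is confined by the transmembrane helices, and rocking within the cavity is likelier over a microsecond than wholesale rearrangement. With a rough between-run spread of 5–10°, twelve runs would locate the mean within a standard error of about 1.5–3°. Per-run tilts and contact fractions will show whether this holds.

That same confinement means the runs may remember their starting point. All inherit a Gi-bound receptor conformation and two docking restraints, so agreement cannot establish that this is the preferred binding mode. The starting point is nevertheless reasonable, because Gs and Gi insert α5 into the same cavity, and the discarded first 500 ns allows local relaxation. This limits the claim to a structural prediction, particularly for any contact imposed by the restraints.

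Finally, the Gi reference is a single structure, and thermal wobble alone produces a positive average angle from any fixed axis. A few degrees could arise that way, but 15° would require unusually broad motion. Aligning on the transmembrane core and calculating the angle of the mean helix axis separates wobble from a directional shift.

The likeliest interpretation is that the modelled CB1 accommodates Gαs with α5 in a moderately different orientation from that in the Gi structure, and with a frequent but intermittent contact to intracellular loop 2. This fits that loop's established role in G protein coupling and makes its contacting residues sensible targets for mutagenesis. The numbers describe the model's geometry and do not measure affinity or coupling efficiency.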